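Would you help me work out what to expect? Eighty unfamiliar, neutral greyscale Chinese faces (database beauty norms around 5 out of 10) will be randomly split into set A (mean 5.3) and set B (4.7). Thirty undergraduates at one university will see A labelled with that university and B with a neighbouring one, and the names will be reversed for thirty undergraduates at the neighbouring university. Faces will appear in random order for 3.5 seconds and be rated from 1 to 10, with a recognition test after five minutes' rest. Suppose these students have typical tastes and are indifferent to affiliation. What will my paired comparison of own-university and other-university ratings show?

Set A starts 0.6 points above set B, so the question is whether your reversal cancels that difference. Call the universities X and Y. Students at X see A labelled X and B labelled Y, which makes A their own-university set. With the names reversed, students at Y see A labelled Y and B labelled X, which makes A their own-university set too. Because the names and the raters switch together, all sixty students get the more attractive faces as their own group.

Students with typical tastes should roughly reproduce the norms, giving about 5.3 for own-university faces and 4.7 for the others. Pairing removes differences in how generously people rate, but it leaves this shared gap intact, as does random presentation order. If individual difference scores have a standard deviation of roughly 0.5 to 1, the standard error would be about 0.06 to 0.13, giving a t of roughly 5 to 9.

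To prevent this, swap the labels within each university, so that fifteen students see A as their own and fifteen see B as their own. Matching the sets on their norms would help as well. Indifferent students would then give an average difference near zero.

As currently planned, your comparison will very probably show a highly significant own-university advantage of about 0.6 points, produced entirely by the photographs.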